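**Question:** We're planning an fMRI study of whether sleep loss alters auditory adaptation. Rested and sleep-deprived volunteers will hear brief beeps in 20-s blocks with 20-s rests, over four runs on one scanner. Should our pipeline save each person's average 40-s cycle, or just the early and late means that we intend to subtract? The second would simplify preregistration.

**Best answer:** Your subtraction compares a nearly fresh response with one riding on many predecessors. Such a number reflects recovery from each event as well as any weakening, and groups that differ on an unwanted input will differ on the output. Calcium imaging has this trouble when animals with fewer recorded neurons appear to propagate activity less strongly, because cell count affects the estimate.

Your unwanted input is the BOLD undershoot. Every beep adds another, dragging down the late signal. If sleep loss makes undershoots shallower, tired volunteers will seem to adapt less, even with identical onset responses and identical adaptation. Two means couldn't expose that.

Save the whole cycle, because the rest period shows the undershoot. Preregister three windows: 4–6 s for the transient, 12–20 s for the sustained response and 26–30 s for the offset. Compare groups on each, then compare sustained responses among volunteers with similar offsets. If a higher plateau accompanies a shallower offset, don't attribute it to adaptation on the subtraction alone.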